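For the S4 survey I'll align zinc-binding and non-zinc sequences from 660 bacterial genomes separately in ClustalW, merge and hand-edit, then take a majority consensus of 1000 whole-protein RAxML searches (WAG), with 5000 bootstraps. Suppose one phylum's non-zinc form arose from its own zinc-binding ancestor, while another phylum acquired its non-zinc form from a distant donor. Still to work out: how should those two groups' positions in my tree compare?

A gene tree follows the ancestry of the gene, so the two histories predict different neighbors. The question is whether reconstruction error could erase or mimic that difference.

One concern is that a branch joining zinc-binding and non-zinc sequences from the same phylum could be artificial, perhaps through shared amino acid composition. S4 has only about 200 residues, so deep branches will be uncertain. However, a false grouping would require compositional similarity to outweigh inherited substitutions across the protein and to favor that particular phylum. This is possible for a weakly supported node, but is an unlikely explanation for a well-supported nesting. In the supposed case of local origin, the grouping is also the true one.

The opposite concern is that independent losses of zinc binding could draw unrelated non-zinc sequences together, helped by aligning the two classes separately. Yet the four cysteines and their surroundings make up a small part of the protein, and most of the remaining positions are conserved enough to align across both classes. Convergence or a local merging error would probably lower support without overriding the whole-protein signal. Rerunning with the zinc-binding segment masked would check this cheaply. Both biases also work against joining the two forms, which makes such a grouping more persuasive when it appears.

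The non-zinc group that arose locally should therefore sit within, or as sister to, its own phylum's zinc-binding sequences, possibly on a longer branch. The transferred group should sit within or beside the donor's non-zinc lineage, away from its own phylum's zinc-binding sequences and in conflict with the organismal tree. The two non-zinc groups should thus occupy separate places despite their shared lack of the motif. Confidence in those placements should come from the bootstraps, since agreement among the 1000 searches mainly shows search consistency, and the deepest branching order and exact donor may remain unresolved.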